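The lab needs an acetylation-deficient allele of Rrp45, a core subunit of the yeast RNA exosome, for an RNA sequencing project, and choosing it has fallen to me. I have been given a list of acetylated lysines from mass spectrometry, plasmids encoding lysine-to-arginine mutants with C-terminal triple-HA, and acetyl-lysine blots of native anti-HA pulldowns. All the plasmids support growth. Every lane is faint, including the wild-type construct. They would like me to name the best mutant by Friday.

I can't rank these mutants until I know that the wild-type construct is normally acetylated. Every version has a terminal tag, and a tag can suppress modification while leaving growth and assembly intact. Even triple-HA may do it. If that has happened, we would be sequencing a mutant against a control that already lacks most of the modification. The preparation I need most is untagged Rrp45, recovered through a partner.

1. I'll tag another stable exosome subunit, choosing one that brings down plenty of Rrp45 and whose fusion runs well away from it.
2. In that background, I'll express either untagged or HA-tagged wild-type Rrp45 as the only copy, and purify both through the partner with washes that preserve the complex.
3. I'll split each eluate between a silver stain and blots with two independent anti-acetyl-lysine antibodies, which may see different sites.
4. Several exosome subunits are close in size, so I'll test gel conditions until Rrp45 separates and confirm its band by mass spectrometry.
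5. For each lane, I'll divide the acetyl-lysine signal at Rrp45 by the amount of Rrp45 recovered. A blank bait band will settle nothing.
6. If the HA version gives a lower ratio, I'll rebuild the mutants without it and measure them through the same bait. If the ratios agree, the existing plasmids are usable.
7. I'll nominate an allele only if its ratio falls reproducibly below a clear wild-type signal and it still joins the complex. The mapped lysines may not be the ones the antibodies detect, so possibly none will qualify.

I won't excuse the tag because it lies far from the listed lysines, since a terminus can be needed for acetylation elsewhere. The evidence for this concern is thin and comes from the septin Shs1. Rrp45 may tolerate its tag, and the bait's tag could have effects of its own, which a second bait would help reveal. On Friday I'll ask that sequencing wait for this comparison.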